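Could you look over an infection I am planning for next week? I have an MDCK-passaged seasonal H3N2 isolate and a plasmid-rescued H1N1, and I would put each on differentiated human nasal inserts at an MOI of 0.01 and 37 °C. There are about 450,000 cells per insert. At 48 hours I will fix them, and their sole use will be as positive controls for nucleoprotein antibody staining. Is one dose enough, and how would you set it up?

Most people would simply infect at 0.01, and that is the right choice here.

Dose becomes a concern when you use viruses with histories like these to compare fitness. A passaged isolate can give flatter curves than a rescued virus at 0.01 and 0.1 while equalling it at 0.001, so that kind of work needs a dose series. Your inserts only have to contain infected cells for the antibody to find. A flatter growth curve would change nothing that you conclude from them.

Multiply 450,000 cells by 0.01 to get 4,500 TCID50 per insert, and work out the volume of each stock from its titer. Include a mock-infected insert so that you can judge background. Fix everything at 48 hours, using the same fixation as for the samples these controls will accompany. Stain a piece from each infection first to confirm that there are clearly positive cells, and leave the primary antibody off another piece to check the secondary.

Go ahead with both of your existing stocks at the single dose of 0.01.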